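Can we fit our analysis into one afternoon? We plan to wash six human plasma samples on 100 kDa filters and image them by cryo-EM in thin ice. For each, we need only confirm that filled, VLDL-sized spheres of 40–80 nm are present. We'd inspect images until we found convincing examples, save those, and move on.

Searching a crowded film does raise the question of masking, since superimposed small molecules hide targets close to their own size. Your retentate will keep enough protein to make LDL merely putative, with VLDL and occasional small vesicles showing through. A 35 nm size exclusion column would clear that protein, though it also depletes LDL.

But hidden LDL matters only if your answer involves it, as a ratio or an overall size distribution would. You are confirming the presence of larger spheres, which stay discernible however many LDL go unseen. Ultrafiltration suffices, so book the afternoon, accept the granular background, and save clear examples without a bilayer from each sample.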